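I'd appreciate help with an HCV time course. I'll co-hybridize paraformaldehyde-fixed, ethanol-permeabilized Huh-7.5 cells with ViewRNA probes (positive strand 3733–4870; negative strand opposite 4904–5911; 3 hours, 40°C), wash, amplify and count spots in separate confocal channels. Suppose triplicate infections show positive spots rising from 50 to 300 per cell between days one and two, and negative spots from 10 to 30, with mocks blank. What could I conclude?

Let's start with the arithmetic. Positive spots rise sixfold and negative spots threefold, so our ratio moves from 5:1 to 10:1.

Could the negative spots really be positive strands picked up by the wrong probes? Blank mocks can't tell us, because they contain neither strand. But we would need 10 to 20% of positive strands to be mislabelled to explain these counts. The negative-strand probes have positive-strand sequence, so they have no intended complement on the genome, and ViewRNA needs adjacent probe pairs to bind before amplification occurs. That makes such a rate unlikely. A constant cross-reaction would also make both counts rise by the same factor. And since the target regions don't overlap, the two probe sets aren't complementary to each other either.

Next we ask what we might be missing. Without denaturation, some negative strands may be hidden in duplexes, and at 300 spots per cell some positive spots may merge. Those effects limit how literally we can treat spots as molecules. To create the negative-strand rise, however, accessibility would have to triple between identically processed samples, and we have no reason to expect that. Merging would only make us understate the positive-strand rise.

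So we can conclude that HCV RNA is replicating, with both strands accumulating between days one and two and positive strands accumulating disproportionately. The five- to tenfold excess fits asymmetric replication, in which a small pool of negative templates yields many genomes. We should report these as detectable spots per cell. They reflect the balance of synthesis, decay and export, so they don't directly give us synthesis rates.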